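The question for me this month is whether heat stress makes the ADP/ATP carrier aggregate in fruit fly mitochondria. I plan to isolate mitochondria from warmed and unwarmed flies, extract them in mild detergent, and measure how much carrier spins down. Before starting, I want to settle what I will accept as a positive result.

A gentle pellet alone won't convince me. In human cells depleted of LONP1, sonication releases pelleted COX2, another membrane protein, but leaves CLPX and TID1 insoluble. Isolated fly mitochondria may differ, so I'll start with sonication and verify that a known aggregate withstands it.

Before spinning, I'll give the detergent extracts eight 5-second pulses on ice, keeping untreated portions for comparison. Then I'll calculate pellet/(pellet + supernatant). I'll record any released carrier as sonication-sensitive, and accept strong insolubility only if the warmed flies' excess survives the pulses.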